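To find ketones in natural organic matter, chemists convert them to amines and look for the mass shift. I've been reading that conversion rises with reagent dose and then falls, for reasons unknown. What I take from this is that a generous setting needn't sit on a plateau, and each new material needs its own series.

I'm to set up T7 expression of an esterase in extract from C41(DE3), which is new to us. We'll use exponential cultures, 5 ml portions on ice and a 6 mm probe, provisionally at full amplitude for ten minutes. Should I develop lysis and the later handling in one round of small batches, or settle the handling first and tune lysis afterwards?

Ten minutes at full amplitude could be my reagent excess. If so, I'd choose the handling that suits damaged extract, and might keep it after it had stopped helping.

BL21 Star shows that reversal. It does well without run-off, a warm incubation, at about 540 J/ml, but benefits at about 1,070 J/ml. I can only suspect the same of my strain, and those energies need recalibrating for my probe.

So I'll take the single round. I'll log joules per millilitre at quarter, half and full duration, clarify, and split each lysate. One half gets frozen, and the other first gets an hour at 37°C and a second spin. Triplicate soluble esterase yields will decide the pair, and I'll go gentler still if the lowest energy wins.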